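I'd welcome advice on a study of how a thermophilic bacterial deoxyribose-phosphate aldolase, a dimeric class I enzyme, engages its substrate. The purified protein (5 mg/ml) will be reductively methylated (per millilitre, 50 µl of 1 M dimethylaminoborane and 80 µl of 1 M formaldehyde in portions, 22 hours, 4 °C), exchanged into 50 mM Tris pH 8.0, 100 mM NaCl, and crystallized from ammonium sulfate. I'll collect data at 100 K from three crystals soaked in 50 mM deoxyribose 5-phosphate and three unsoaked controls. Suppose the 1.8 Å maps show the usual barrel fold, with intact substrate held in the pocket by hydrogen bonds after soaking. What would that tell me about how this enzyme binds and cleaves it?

Let's start with the chemistry. A class I aldolase cleaves its substrate through a Schiff base between an active-site lysine and the substrate's carbonyl. Reductive methylation starts with that same reaction, using formaldehyde, and ends with a dimethylated amine that can no longer form the intermediate.

Could our lysine escape? Assuming a subunit of roughly 25 kDa, we have 0.2 mM protein and perhaps 3–4 mM amines, needing 6–8 mM formaldehyde. We supply about 70 mM, with 44 mM borane, so neither runs short. Burial or rigidity in the cold might slow the reaction, but this pocket admits a sugar phosphate, its lysine is tuned to attack small aldehydes, and we allow 22 hours. We should expect extensive modification, which buffer exchange won't reverse.

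Now let's consider whether an active enzyme could show intact substrate anyway. A thermophilic enzyme is slow at room temperature, but even one turnover a minute would let it reach covalent intermediates during an ordinary soak. Cooling to 100 K comes too late to prevent that. Sulfate could compete for the phosphate site, but that would lower occupancy without explaining why bound substrate remains unreacted. The unsoaked controls can't help, since they are methylated too.

So we'd most likely be looking at substrate sitting in an enzyme we had inactivated. The fold and phosphate site would probably be informative, but the added methyls could displace the sugar and catalytic water. We couldn't call the pose a true Michaelis complex or infer noncovalent cleavage. We should look for methyl density on the catalytic lysine, confirm it by peptide mass spectrometry, and compare activity before and after methylation. For the mechanism, we should crystallize unmethylated enzyme and use short soaks or borohydride trapping, preferably replacing Tris, which reacts with aldehydes, with HEPES.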